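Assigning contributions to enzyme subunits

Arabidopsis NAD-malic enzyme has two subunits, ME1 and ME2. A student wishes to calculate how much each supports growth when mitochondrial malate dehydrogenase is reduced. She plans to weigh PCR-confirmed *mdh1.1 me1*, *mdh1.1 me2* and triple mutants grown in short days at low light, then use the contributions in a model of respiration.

Subunit contributions are meaningful only if the lines otherwise match. Relatives carrying *mdh1.1*, so far the lone example, can differ by a large adjacent duplication associated with small, pale plants under these conditions. Neither insertion PCR nor routine long-day growth exposes it.

Before calculating, assemble the locus from long reads for every line and examine depth on both sides. Rebuild the key genotype with *mdh1.2*, whose double mutants, judged visually, lack the severe defect. Changing only *me2* retains it. Model only effects that recur with the independent allele, using structurally matched lines free of extra rearrangements.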